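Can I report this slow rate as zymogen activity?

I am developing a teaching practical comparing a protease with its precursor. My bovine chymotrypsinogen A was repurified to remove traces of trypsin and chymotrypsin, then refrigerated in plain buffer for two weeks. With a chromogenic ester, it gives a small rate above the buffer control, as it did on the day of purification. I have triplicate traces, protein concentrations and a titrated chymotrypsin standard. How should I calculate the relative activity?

Dividing the raw slopes would overstate the precursor's activity, since spontaneous ester hydrolysis can make up much of a weak signal and you probably used far more precursor than enzyme. Ordinary blank correction and normalization deal with both.

Storage becomes a separate problem when a protease can activate its own precursor. Single-chain urokinase gains activity in the fridge this way, apparently even as the plasmin-resistant K158E mutant, so it is kept in benzamidine and gel filtered just before assay. Your protein is chymotrypsinogen, though. Its activating cut after Arg15 is made by trypsin, which you removed, and chymotrypsin does not make that cut. There is no self-activation loop to suppress, so you can use the stock and data you have.

1. Fit the initial steady, linear part of each trace, making sure that precursor, standard and blank share the same substrate concentration, pH, temperature and solvent content.
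2. Subtract the mean blank slope from each protein slope.
3. Convert absorbance per second into concentration per second by dividing by the path length and the product's extinction coefficient at your pH.
4. Divide each rate by the corresponding protein concentration, using the titrated value for the standard.
5. Calculate relative activity as (v/E for precursor) / (v/E for standard), where v is the corrected rate and E is protein concentration.
6. Propagate the scatter from your triplicates, including that of the blank. If the confidence interval includes zero, give an upper limit.

Report the result as an apparent relative activity for that substrate and those conditions. The word "apparent" is customary because a rate alone does not identify the site responsible, and reactive esters can also react with protein surfaces. Your class does not need a storage inhibitor or a column run before the practical.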